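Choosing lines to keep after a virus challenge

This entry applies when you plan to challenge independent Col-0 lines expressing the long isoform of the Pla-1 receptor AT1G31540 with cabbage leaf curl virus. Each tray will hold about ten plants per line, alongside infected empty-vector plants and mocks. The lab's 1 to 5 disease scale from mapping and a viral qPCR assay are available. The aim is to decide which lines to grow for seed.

1. Give yellowing and curling their own scores, from 1 (absent) to 5 (severe), at days 10, 14 and 28. This transgene can greatly reduce yellowing while leaves still curl, which a combined score can hide.
2. Compare each symptom with infected empty-vector plants by Mann–Whitney test, because those plants show the disease without the gene.
3. Measure viral DNA at days 8 and 14, since milder symptoms with unchanged load suggest tolerance.
4. Keep lines with less virus and at least one reduced symptom. They need not look as healthy as Pla-1 to be resistant.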